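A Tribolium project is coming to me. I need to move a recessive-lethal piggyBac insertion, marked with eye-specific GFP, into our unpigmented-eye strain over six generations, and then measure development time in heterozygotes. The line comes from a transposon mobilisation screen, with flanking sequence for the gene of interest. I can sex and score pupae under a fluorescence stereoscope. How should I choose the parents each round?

Eye pigment hiding the GFP would be the standard concern, but our recipient's eyes are unpigmented. More important is that the glow would be my evidence for one locus, although a copy anywhere could produce it. Outcrossing separates copies, and a breeder drawn to the clearest signal can lose a faint one without noticing.

If this screen left two insertions, I could time the development of beetles lacking my mutation. I have no evidence that it did, but flies give me reason to check. Backcrossing the mini-white stock jeb[k05644] separates two homozygous-lethal insertions, and the intended one gives the paler eye.

I will therefore compare pupae of the same stage and sex, and mate every brightness class separately, including the dimmest. After they breed, I will test each parent with one primer in piggyBac and one in the known flank. That band will decide, regardless of brightness or lethality. I will continue until carriers look uniform, then confirm the junction and measure copy number, since two insertions might glow alike.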